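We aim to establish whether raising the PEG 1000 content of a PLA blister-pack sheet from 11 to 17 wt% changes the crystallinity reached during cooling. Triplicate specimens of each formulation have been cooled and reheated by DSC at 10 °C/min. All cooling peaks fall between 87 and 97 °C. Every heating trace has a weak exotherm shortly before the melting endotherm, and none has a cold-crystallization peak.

The primary analysis will count crystals formed during cooling as α and later additions as α′. Peak position cannot justify α′ throughout, because PEG extends α growth to lower temperatures. Nor can the weak exotherm, which reveals that α′ converted without revealing when it appeared. An all-α′ analysis could report 40% where the true value is near 30%.

Specific heat in excess of each blend's liquid baseline will be integrated from the melt and normalized to actual PLA content, allowing for exuded PEG. The resulting H(T) must match between scans just above the glass transition.

The outcome compared between formulations will be Xα, the largest cooling value of H(T)/A(T), where A(T) = 45.7 + 0.74T − 0.0011T² J/g and T is in °C. Reheating gains below the exotherm will be tabulated separately as [H(T) − XαA(T)]/[A(T) − 24.8].

These assignments lack direct structural confirmation at our two PEG levels. We will therefore collect diffraction patterns after cooling and during reheating, looking for α first and low-angle α′ shoulders later.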